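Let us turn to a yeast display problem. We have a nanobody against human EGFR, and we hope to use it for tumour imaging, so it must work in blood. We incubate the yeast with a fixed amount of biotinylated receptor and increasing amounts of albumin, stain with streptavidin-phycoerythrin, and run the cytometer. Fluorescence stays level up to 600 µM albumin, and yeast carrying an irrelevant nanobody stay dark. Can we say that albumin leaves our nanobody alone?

Hundreds of micromolar albumin can brighten cells that bind the target while leaving non-binders at background. The curve for no competition may therefore climb, and our level line could be a gain cancelling a loss. Subtracting the dark yeast cannot help, because the gain requires target binding.

So we add another strain. It displays an unrelated EGFR binder, ideally from a different scaffold, and neither that protein nor its tag may bind albumin. We take it through every albumin concentration beside the nanobody.

Now subtract background, divide by display level, and express each strain's signal relative to its own albumin-free value. Divide the nanobody's ratio by the reference's. A result near one means similar albumin tolerance. If the reference climbs while the nanobody stays level, the result drops, and we suspect partial competition.

That division is unvalidated and assumes both strains gain proportionally, so aim for similar target occupancy and try a second reference. Evidence for the brightening itself is slim and comes from staphylococci. Our reference will tell us whether yeast show it.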